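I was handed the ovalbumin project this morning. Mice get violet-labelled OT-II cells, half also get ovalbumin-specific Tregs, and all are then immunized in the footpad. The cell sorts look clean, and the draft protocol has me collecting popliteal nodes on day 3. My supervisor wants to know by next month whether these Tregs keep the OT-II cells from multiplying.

That node will only show me whoever stayed. If Tregs hold divided cells there while control cells leave, I could see more cells and dimmer dye despite real suppression. So I need days 3, 4 and 5, four mice per group each day, with absolute OT-II counts and dye profiles from node, spleen and footpad. A full node with little elsewhere would suggest retention, whereas lower counts throughout with brighter dye would support suppression. Retention is only inferred, and adjuvant may change the timing, so I'll pilot responders alone first.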